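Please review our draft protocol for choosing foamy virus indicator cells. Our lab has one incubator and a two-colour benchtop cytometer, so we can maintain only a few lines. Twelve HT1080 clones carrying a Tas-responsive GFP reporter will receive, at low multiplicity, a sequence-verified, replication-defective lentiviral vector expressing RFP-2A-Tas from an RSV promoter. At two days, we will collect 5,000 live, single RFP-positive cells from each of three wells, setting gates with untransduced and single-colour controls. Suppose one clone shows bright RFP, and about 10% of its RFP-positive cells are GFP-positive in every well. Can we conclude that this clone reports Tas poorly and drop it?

The inference requires that RFP-positive cells contain working Tas and have had time to respond. A good clone could be discarded if most of its red cells failed either condition.

Consider delivery first. Gating on RFP removes differences in transduction efficiency, and the 2A arrangement makes RFP and Tas from one transcript. Bright RFP therefore argues against a weak or silenced RSV promoter in this clone. Fluorescent protein carried over in vector particles can mimic transduction, but that signal is generally dim, especially at low multiplicity after two days.

Next comes the possibility of RFP without functional Tas. Sequence verification excludes a construct error, and mutations during reverse transcription are far too rare to disable nine copies in ten. Incomplete 2A separation or unwanted splicing would be a property of the shared vector, depressing responses throughout twelve clones of the same parental line. The screen itself would reveal such a failure, and neither is a plausible reason for one clone to lag.

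Timing and measurement offer little more. Tas is a direct transcriptional activator, and cells that have accumulated bright RFP have been making it for many hours. Some lag in GFP is expected, but it is unlikely to leave 90% of a good indicator population dark. With 5,000 cells, the sampling error on 10% is about 0.4 percentage points, and three wells agree. Single-colour controls address spillover, while live and singlet gates remove dead cells and doublets.

The remaining explanations lie in the clone: a silenced or variegating reporter, a mixed population, or an unusually high threshold for Tas. An actual infection might supply more Tas through its internal promoter, but a line that needs more than its siblings is still the less sensitive indicator. Distinguishing these causes would not change the choice when only a few lines can be kept.

The risk of losing a good indicator is small. The protocol can proceed as written, and this clone can be dropped in favour of those that respond better.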